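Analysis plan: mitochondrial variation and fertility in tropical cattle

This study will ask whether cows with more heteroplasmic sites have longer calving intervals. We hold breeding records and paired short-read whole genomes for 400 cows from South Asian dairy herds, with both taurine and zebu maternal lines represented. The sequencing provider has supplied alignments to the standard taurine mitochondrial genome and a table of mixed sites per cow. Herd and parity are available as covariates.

The predictor will be recalculated on lineage-matched references before any fertility model is fitted. A taurine reference can inflate counts in zebu maternal lines despite deep coverage and strict filters, so the supplied table could make an ancestry difference look like an effect of heteroplasmy.

All cows will first be placed on a coding-region tree. For each major lineage we will select a complete, near-root reference free of gaps, nonsense variants, clustered reversions and excess private mutations.

Every cow will be aligned separately to each reference. Calls will use deduplicated, properly paired primary alignments with mapping quality over 30, and minima of 20 for base quality, five for depth and 0.15 for minor allele fraction. Because the bias is unmeasured in these herds, paired rank tests will compare mixed and missing coding counts across references within lineages.

Calving interval will be modelled on matched counts, lineage, herd and parity. We will report fits before and after excluding counts beyond the third quartile plus 1.5 interquartile ranges, with separate limits if lineage distributions differ. Residual calls may still include nuclear copies or contamination.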